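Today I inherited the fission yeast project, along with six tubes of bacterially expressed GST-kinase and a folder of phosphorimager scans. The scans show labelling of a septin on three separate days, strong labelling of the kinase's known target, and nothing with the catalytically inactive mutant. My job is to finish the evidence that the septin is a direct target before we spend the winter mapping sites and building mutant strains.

What do these scans actually tell me? Every active lane contains the fusion, so I know only what that preparation does. GST preparations can gain substrates while remaining perfectly normal on a known target. The reason is unsettled, and could be altered conformation, altered binding or a contaminant that helps the reaction. My inactive mutant would be blank whether the septin activity was intrinsic or enabled by the tag. Another repeat, or a paper using the same construct, would get me no further.

So the experiment that matters is taking GST off. I'll pool some tubes, digest half and mock-treat the rest, then clear the protease and free tag from the digest. A stained gel will show whether the kinase is fully cut and intact. I'll also make a His-tagged version and, if possible, a FLAG-tagged one from insect cells.

Each form goes onto both the septin and the known target, at equal molarity, for the same time and with one exposure. After titrating to find the linear range, I'll calculate (septin signal minus background) / (known target signal minus background). An enzyme that merely suffered in handling should keep its ratio. I'll include assembled septin complexes, since that is the native form, and titrate any other kinase known to hit the same site as a yardstick.

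If the ratio holds across forms and the mutant stays blank, I can claim direct phosphorylation in vitro and give its relative efficiency. If only septin labelling goes, I'll call it dependent on the tagged preparation, allowing that a more sensitive assay might find a trace. If everything goes, I have probably damaged the enzyme.

This concern rests on a single kinase, so ours may be fine, and relevance in yeast is a separate question. For now I'll record: "The GST-fusion preparation phosphorylates the septin. Tag independence is untested."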